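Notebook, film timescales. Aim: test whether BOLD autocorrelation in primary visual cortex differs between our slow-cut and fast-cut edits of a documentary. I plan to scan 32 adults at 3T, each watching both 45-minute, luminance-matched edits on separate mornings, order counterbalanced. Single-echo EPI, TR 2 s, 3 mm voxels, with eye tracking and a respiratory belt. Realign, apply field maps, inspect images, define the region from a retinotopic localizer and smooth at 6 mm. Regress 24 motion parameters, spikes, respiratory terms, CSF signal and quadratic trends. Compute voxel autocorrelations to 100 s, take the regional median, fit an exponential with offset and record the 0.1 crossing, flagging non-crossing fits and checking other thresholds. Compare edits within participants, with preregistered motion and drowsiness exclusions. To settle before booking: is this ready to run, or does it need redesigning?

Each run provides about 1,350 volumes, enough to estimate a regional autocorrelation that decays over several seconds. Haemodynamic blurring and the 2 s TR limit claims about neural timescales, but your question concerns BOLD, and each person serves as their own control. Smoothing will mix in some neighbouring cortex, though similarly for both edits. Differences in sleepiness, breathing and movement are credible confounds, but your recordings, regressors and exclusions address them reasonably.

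Could slow noise masquerade as a difference between edits? It is chiefly a risk when comparing tissue of unequal signal quality. Near the sinuses, as in ventromedial prefrontal cortex, poor signal can accompany longer autocorrelation, although the evidence is mixed across labs. What settles it here is that you compare the same primary visual cortex with itself. That region is normally well imaged, and its anatomy and acquisition are the same for both edits. Counterbalancing keeps session effects from lining up with one edit, while quadratic trends, flagged fits and alternative thresholds cover drift that might unsettle the crossing.

I would book the 32 participants and run as planned. During your existing image inspection, check regional temporal signal-to-noise ratio by dividing the mean, taken before denoising, by the temporal standard deviation. That will confirm whether signal is good in both sessions on your scanner.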